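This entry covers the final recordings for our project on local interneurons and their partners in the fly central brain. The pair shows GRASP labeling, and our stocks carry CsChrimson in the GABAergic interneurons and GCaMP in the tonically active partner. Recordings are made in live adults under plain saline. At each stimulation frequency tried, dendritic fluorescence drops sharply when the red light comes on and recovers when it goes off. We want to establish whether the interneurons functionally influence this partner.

Use the standard drug-free procedure. Picrotoxin and CGP54626 are useful when a likely connection gives no response and background inhibition may be hiding it. Here the repeatable drop is already a clear response, with the sign expected of GABAergic input. Nothing needs unmasking, and blocking GABA receptors could remove the very transmission being measured.

1. Group animals by sex and mating state, and plan on approximately 10-20 per group. Wiring and responsiveness can vary with both factors.

2. Prepare matched flies without retinal or without the CsChrimson driver. These are the key controls, because they reveal any dip caused by the light itself or by the imaging setup.

3. Keep the brain in carbogenated saline and select dendrites at the labeled contact. Healthy tissue preserves the ongoing activity against which a decrease is visible. Outline axons separately, since their signals may differ.

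4. Present four trains of red light, each 5 s long, with 10 ms pulses at 40 Hz and 20 s gaps. A fixed pattern makes animals comparable. Check that fluorescence recovers between trains and that the dendrites stay in focus, as movement can mimic a drop.

5. Express the signal as ΔF/F = (F − F0)/F0, with F0 set to the mean over the window from 10 s to 0.2 s before the light. This adjusts for differences in resting brightness.

6. Integrate between onset and 1 s after offset, relative to the last prestimulus second. Retain the negative sign, because the decrease is the effect of interest.

7. Average trials within each animal, then compare with controls using Mann-Whitney tests and Holm correction. Repeated trials from one fly are not independent observations.

8. Report a light-locked decrease that exceeds controls as a functional inhibitory influence. Do not claim a direct synapse from these recordings alone, because an indirect route could produce the same trace.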